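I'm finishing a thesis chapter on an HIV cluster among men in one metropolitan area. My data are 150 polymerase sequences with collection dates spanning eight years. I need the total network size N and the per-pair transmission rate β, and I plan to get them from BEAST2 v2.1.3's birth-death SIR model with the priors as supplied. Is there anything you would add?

Add approximate Bayesian computation with a tree-shape kernel. Your planned fit can converge while making N roughly fivefold too big and β tenfold too small. Simulate about ten trees per proposal, prune them to 150 tips, and ladderize and rescale them and your dated tree. Let mean normalized kernel similarity guide acceptance. Expect better N and β this way, but take removal and sampling rates from BEAST2, which handles those better. This pattern has limited, inconsistent support, so verify it by giving both methods simulated alignments with known parameters.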